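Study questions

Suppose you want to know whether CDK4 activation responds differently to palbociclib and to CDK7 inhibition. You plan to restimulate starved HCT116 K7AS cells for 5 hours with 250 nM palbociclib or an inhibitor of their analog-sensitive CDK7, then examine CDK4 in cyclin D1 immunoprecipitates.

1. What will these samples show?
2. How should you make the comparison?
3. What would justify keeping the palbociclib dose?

1. Cyclin D1 and p21 pull-downs disagree after palbociclib: T172 phosphorylation and activity persist in the former and fall in the latter, reproducibly though only qualitatively on blots. CDK7 inhibition removes phosphorylated CDK4 from both. Your samples alone would make palbociclib seem inert.

2. Run both pull-downs for each treatment and report them separately.

3. Blot lysate for pRb phospho-T826, whose response at this dose is anecdotal and needs confirming. If serum raises it and palbociclib lowers it, keep the dose despite the remaining cyclin D1-associated activity.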